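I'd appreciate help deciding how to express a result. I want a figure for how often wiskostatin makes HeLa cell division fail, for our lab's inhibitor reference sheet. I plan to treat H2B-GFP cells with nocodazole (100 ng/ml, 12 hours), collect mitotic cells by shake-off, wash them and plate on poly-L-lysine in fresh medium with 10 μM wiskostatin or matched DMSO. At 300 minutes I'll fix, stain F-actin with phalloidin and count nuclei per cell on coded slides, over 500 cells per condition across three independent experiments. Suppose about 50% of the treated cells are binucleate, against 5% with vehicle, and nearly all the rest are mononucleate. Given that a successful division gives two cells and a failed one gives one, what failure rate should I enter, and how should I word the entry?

Enter about 67% division failure with wiskostatin, against about 10% with vehicle. I would word it like this:

"Wiskostatin, 10 μM, added on release from nocodazole (100 ng/ml, 12 hours): an estimated 67% of divisions fail in HeLa H2B-GFP cells, versus 10% with DMSO. Calculated from 50% versus 5% binucleate cells at 300 minutes on poly-L-lysine, assuming one binucleate cell per failure and two mononucleate cells per success (three independent experiments, over 500 cells per condition, scored blind)."

The conversion is needed because successful divisions are counted twice on the slide. Among 100 treated cells, 50 binucleates represent 50 failures, and 50 mononucleates represent 25 successes. That is 50 failures in 75 attempts. In general, a binucleate fraction b gives a failure rate of 2b/(1 + b), so the vehicle value is 0.10/1.05, or 9.5%. Convert each experiment separately and report the mean and spread.

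Could the nocodazole be contributing? Its effect on microtubules reverses quickly after washing, and the vehicle cells had the same arrest yet divided successfully about nine times in ten. Any sensitisation to wiskostatin would matter if you were quoting a rate for unsynchronised cultures, but this entry states the release conditions, so the figure stands as written. Shake-off also means that nearly every cell started in mitosis, which is what makes the conversion appropriate.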